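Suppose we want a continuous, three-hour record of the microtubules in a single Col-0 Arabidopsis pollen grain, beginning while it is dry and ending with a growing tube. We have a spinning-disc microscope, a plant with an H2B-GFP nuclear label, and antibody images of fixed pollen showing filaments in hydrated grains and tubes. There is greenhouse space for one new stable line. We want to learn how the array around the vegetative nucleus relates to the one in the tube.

Each pixel collects light from both microtubule-bound and free marker. A filament is visible only when the bound signal stands out from that background, so an even glow cannot establish that polymer is absent.

Tagged tubulin must incorporate well enough to supply this contrast. It does in somatic cells, but in Arabidopsis grains it stays mostly diffuse, even with pollen isoforms, native promoters and matching mutant backgrounds. Poor incorporation and a large soluble pool are both unproven explanations. Stronger expression is unlikely to help, and EB1 fusions end up cytoplasmic or nuclear.

Since antibodies show that polymer exists, we can instead label its surface with the MAP4 microtubule-binding domain (MBD). The procedure follows from that choice.

1. We need expression in pollen, so we build LAT52::mCherry-MBD, tagged at the N-terminus, in pCAMBIA1300 and transform wild type. We verify the domain's origin first, because the usual one is mammalian although the pollen marker was described as coming from Arabidopsis.
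2. Abundant binder can bundle microtubules, so we select moderate fluorescence and breed to homozygosity.
3. Success in tubes does not guarantee success in grains, so we require filaments in both.
4. The marker could reshape the array, so we compare both stages with anti-β-tubulin staining of wild type and reject excess bundling.
5. We confirm normal germination, growth rate and fertility. This cannot replace step 4, because tubes grow almost normally without microtubules.
6. True microtubules should vanish after about 15 minutes in 1.5 μM oryzalin, so we test that.
7. We cross in H2B-GFP. Because assembly begins within roughly two minutes of wetting, we start imaging dry grains in a humid dish before adding germination medium with 0.5% agarose.

Support for this choice is qualitative, and outcomes differ between laboratories. MBD may also favour certain microtubules or alter their dynamics, so let your own staining decide whether to trust the line.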